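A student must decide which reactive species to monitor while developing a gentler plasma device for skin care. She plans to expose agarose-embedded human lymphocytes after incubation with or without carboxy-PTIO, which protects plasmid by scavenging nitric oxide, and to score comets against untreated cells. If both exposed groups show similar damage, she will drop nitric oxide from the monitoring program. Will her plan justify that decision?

**1. How does a comet score come about?**

Broken DNA migrates into a tail whatever broke it, so the score reflects handling and reagents as well as exposure. Carboxy-PTIO alone, given from a 1 mM stock in distilled water for half an hour at 37 °C, brings embedded human lymphocytes to roughly 60% damage. Plasma barely changes that figure.

**2. Would similar scores justify dropping nitric oxide?**

They would not. Damage from applying the scavenger could hide real protection, and her untreated cells cannot reveal this. Nor can she borrow a baseline, because results vary among laboratories, and in some other cells and assays the compound adds no damage or lowers it.

**3. What must she do before deciding?**

She should compare raw scores for unexposed cells given buffer, vehicle, scavenger or a positive control, keeping cells, dose, embedding and incubation as in the exposure. If the scavenger-only group is clean, she can read protection normally. If it is high or absent, she should call nitric oxide's cellular role undetermined and keep monitoring it.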